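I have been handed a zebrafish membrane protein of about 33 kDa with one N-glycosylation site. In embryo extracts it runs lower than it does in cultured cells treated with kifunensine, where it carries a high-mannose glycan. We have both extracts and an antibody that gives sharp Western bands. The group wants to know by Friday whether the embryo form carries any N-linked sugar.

My first thought is to use an Endo H digest as the sugar-free marker, but that enzyme leaves one GlcNAc. Although it weighs only 203 Da, it can visibly slow a membrane protein this small, because migration also reflects shape and SDS binding. I need to find out whether my gel sees it.

I will split the kifunensine extract into untreated, Endo H and PNGase F portions and digest fully, adding nonionic detergent before PNGase F to protect it from SDS. The digests go in neighboring lanes, with the embryo extract beside PNGase F, all loaded for thin, even bands.

If the Endo H product repeatedly sits just above the PNGase F product, I have a useful ruler. An embryo band at the lower position supports no sugar, and a slightly higher one suggests a remnant. If the digests merge, this gel cannot answer the question.

Evidence for the gap comes from one protein, so I cannot count on it. PNGase F also turns asparagine into aspartate, which may affect mobility. Naming any remnant would take mass spectrometry.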